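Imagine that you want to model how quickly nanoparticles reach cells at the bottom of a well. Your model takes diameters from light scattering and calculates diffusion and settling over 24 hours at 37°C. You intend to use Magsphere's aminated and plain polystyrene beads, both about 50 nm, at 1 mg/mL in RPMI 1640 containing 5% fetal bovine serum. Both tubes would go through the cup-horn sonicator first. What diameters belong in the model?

Before you type in any number, change how you prepare that aminated tube. In this medium, the cup-horn makes these aminated beads clump straight away, while the plain ones stay mostly single. Clumps diffuse more slowly and settle differently, so your model would faithfully predict a delivery difference that you had created at the bench.

Now, you might blame the medium, since the beads' strongly positive zeta potential, our measure of surface charge, drops to nearly zero there. Yet vortex them in that very medium and most remain single. Sonication is the trigger, though the reason remains an open question.

So just vortex the aminated beads, right before dosing, and size them immediately. You should expect some pairs and triplets. The plain beads can stay on the sonication protocol.

Then measure again after 24 hours at 37°C. The plain beads barely shift, but even vortexed aminated beads spread into a much wider distribution, with aggregates mostly under 100 nm. Start your model from the fresh sizes, and use the final distribution to allow for drift in the later doses.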